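An embryologist naturally assumes that a gene which stays on after β-catenin production is blocked doesn't need β-catenin. Yet in sea urchins, twenty minutes of production after fertilization is enough to activate the skeleton-forming genes, probably because the protein lingers. Only a block before fertilization reveals their dependence.

What you should take from this is that when a fraction of the supply is sufficient, you can remove most of something essential and see very little.

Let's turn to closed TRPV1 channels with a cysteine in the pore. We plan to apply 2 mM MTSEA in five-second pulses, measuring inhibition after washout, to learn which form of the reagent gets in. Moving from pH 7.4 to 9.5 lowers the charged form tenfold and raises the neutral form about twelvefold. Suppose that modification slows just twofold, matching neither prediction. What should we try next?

Again we'd be cutting back a plentiful supply, and what's left may do most of the job. The remaining charged MTSEA, about 0.18 mM, is our early burst of β-catenin, and the modification rate is our gene expression. We could easily dismiss the very form that does the work.

In fact, modification at one TRPV1 site is nearly saturated at 2 mM, probably limited by a slow conformational change. Don't assume that extra thiolate has offset the loss, because faster chemistry helps little while the cysteine is hidden.

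The embryologist can shut off production from the start, but we need a measurable rate, so we dilute. Run 0.1 mM alongside 2 mM at each pH, and calculate both forms from the measured pH and a pKa of 8.5. For each form, fit τ = τmin × (1 + K/C). Plotted against 1/C, the intercept gives you the minimum time constant, and slope over intercept gives the concentration for half-maximal rate. Favour the form that puts every condition, correctly ranked, on one rising line.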